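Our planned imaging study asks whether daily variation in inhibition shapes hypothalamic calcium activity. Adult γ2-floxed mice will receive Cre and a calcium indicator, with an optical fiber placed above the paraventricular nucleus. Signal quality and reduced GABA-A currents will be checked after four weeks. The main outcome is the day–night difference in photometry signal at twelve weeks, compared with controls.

A flat signal will be interpreted only after survival is established, because γ2 deletion can kill initially healthy-looking neurons within eight to twelve weeks. We will assess cleaved caspase-3 and count neurons independently of indicator fluorescence at weeks four, eight and twelve, including Cre-injected wild types. Any loss will preclude a purely signaling explanation. The rhythm test itself will use mice in which adult Cre delivery replaces native γ2 with a constantly expressed copy. We will require near-normal protein throughout the day, equal daytime and nighttime inhibitory currents, and intact neurons at completion.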